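After a night in culture, a piece of mouse gut lies among its own detached villi, the little fingers that lined it. I have been reading that this debris can hold all the detectable gene response to a stimulus. Discard the medium, and the remaining wall yields good RNA and a false negative.

My other reading concerns vimentin, a structural protein. With zinc it forms thick bundles, visible on an unwashed slide, but electron microscope grids look almost bare. Probably the bundles never attach or are rinsed away. In both accounts, routine handling appears to remove just the material of interest.

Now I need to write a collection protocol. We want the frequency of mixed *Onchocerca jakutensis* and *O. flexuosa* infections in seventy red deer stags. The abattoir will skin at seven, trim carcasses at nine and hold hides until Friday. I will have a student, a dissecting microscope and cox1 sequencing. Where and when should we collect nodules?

Friday would be easy, but by then each stag will have been divided, and anything that favours the other portion will be gone. The hide would be my gut wall or my grid, with the carcass as the discarded liquid. And these species do part company: *O. jakutensis* nodules peel off with the skin, while *O. flexuosa* mostly stays in the fascia of the back muscles. Doubly infected stags would look singly infected, and a healthy haul of nodules would reassure me as falsely as that RNA yield.

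Unlike the microscopist, I cannot skip the separating step, so I must examine both products. We will attend between seven and nine, take stags regardless of visible nodules, and tag hide and carcass together. The student searches the inner hide, especially lower back and thighs. I search the fascia from shoulder blades to sacrum, then the thighs. We identify worms from both, and record any unavailable surface as unexamined.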